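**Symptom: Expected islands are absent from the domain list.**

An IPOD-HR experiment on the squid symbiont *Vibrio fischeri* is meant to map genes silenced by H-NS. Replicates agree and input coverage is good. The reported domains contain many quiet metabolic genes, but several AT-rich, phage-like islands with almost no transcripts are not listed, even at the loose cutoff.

**Likely cause:** The islands may score below zero. Silencer-bound DNA can be underrepresented at the interphase, beyond the reach of any enrichment cutoff.

**Fix:** Inspect the islands for sustained negative signal. Invert the scores, recompute the percentile thresholds and call a second set of domains, retaining the positive set separately. Require low transcription and depletion against input before polymerase is subtracted, because that correction can push active genes negative.

**Confirmation:** A trough alone does not identify H-NS. Test for binding, or check each island for derepression in a deletion strain.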